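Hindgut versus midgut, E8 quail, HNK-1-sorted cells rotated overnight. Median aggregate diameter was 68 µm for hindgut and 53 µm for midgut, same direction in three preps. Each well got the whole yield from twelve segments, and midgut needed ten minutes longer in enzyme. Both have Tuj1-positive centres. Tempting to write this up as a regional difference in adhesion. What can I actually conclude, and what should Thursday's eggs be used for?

You can conclude that your hindgut preparations reproducibly make larger aggregates, and that both regions' aggregates contain neurons. Adhesion is one explanation, but region is confounded with cell number and digestion. Twelve midguts may well yield more cells than twelve hindguts, and dense enteric suspensions tend to make smaller, much more numerous aggregates, so density alone could explain your gap. Ten extra minutes in enzyme could also strip adhesion proteins or reduce viability.

Use Thursday's eggs for a matched comparison. Digest both regions for the longer time, count live cells after sorting, and seed equal volumes at about 0.3 million cells/ml, with replicate wells if yield allows. Add hindgut at the shorter time to test the enzyme effect directly, and midgut at its old density to see whether crowding matters in your hands. Check your old sorter counts first, especially for midgut wells above roughly 0.5 million cells/ml.

Measure blind, and image at one to two hours as well as overnight. Early loss of single cells reflects adhesion more directly, whereas overnight size also depends on survival and cell mix. Stain some starting cells for Tuj1 and Sox10, because hindgut is colonised later and may contain a different proportion of neurons.

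If the gap disappears, handling or input probably explained it. If it holds across three matched preps, report a regional difference in aggregation. To argue for differential adhesion, follow up by mixing differently labelled cells from the two regions and looking for segregation.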